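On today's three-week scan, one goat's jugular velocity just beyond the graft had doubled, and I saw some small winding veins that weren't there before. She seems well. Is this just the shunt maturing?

Probably not. A doubled velocity together with new winding veins most likely means a stenosis at the venous anastomosis or just beyond it, with collaterals carrying blood around it. Intimal hyperplasia is the usual cause and can appear by three weeks. Maturation should give you a wider vein with steady or rising flow, and goats can look perfectly well even with an occluded graft.

If she is grafted on both sides, scan the other jugular today, because narrowing of both can impair drainage from the head and cause brain edema. This doesn't happen consistently, so if both are narrowed, have your vet check her neurologically today and arrange closer monitoring, even if she is bright with good graft flow.

Otherwise, rescan in the next day or two, with her standing, neck neutral, using light probe pressure and a Doppler angle of 60 degrees or less. Walk the sample gate from the graft down the jugular, recording the smallest diameter and comparing peak velocity there with that 2 cm upstream. Then average three volume flow measurements in midgraft. A focal ratio above two with visible narrowing supports stenosis, especially if flow has fallen by a quarter or the small veins drain away from the jugular upstream of the jet. A wide lumen with rising flow and no focal jet would favor maturation. Feel the graft too, since outflow obstruction turns a soft, continuous thrill into a hard pulse.

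Smooth wall thickening suggests hyperplasia. Irregular material protruding into the lumen suggests mural thrombus, so check that she is getting any prescribed antithrombotics and review them with your vet. Also look for a hematoma or seroma compressing the vein, which may need sterile drainage. If ultrasound leaves you unsure, angiography should settle it.

If it is narrowed, check the thrill daily and scan both jugulars weekly, calling the vet the same day for a fading thrill, and immediately for labored breathing, head swelling, dullness, head pressing, ataxia, blindness or seizures. Decide now between angioplasty and early explant. Ballooning is reasonable for narrowing over 50% with falling flow, if your protocol allows, but ends primary unassisted patency. If histology matters more, explant before it clots, taking the anastomosis and several centimeters of vein intact. Check the same spot in your other goats this week.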